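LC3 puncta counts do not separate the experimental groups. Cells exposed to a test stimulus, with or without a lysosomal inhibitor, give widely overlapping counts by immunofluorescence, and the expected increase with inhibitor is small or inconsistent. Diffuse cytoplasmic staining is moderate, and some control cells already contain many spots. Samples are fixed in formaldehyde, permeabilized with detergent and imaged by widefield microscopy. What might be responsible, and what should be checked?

The likeliest problem is that many of the counted spots are not autophagosomes. The inhibitor alone should give a clear increase, so the stimulus cannot be judged until that control works. Detergent choice matters, because Triton can extract membrane-bound LC3 and leave misleading specks. Compare the current method with methanol at −20 °C for 10 minutes, or formaldehyde followed by 50 µg/mL digitonin for 5 minutes. Titrate and spin the antibody, and include a no-primary control. ATG5 or ATG7 deficient cells are the best specificity test, although a few hours of VPS34 inhibition is a useful substitute.

Next, the lysosomal block may be incomplete. Try fresh bafilomycin A1 at 100 nM for 2 to 4 hours, and confirm loss of LysoTracker staining in a live sister well. Basal autophagy may also be high or uneven, particularly in crowded cultures or spent medium. Use matched, subconfluent cultures and refeed them all a few hours beforehand.

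Counting can also hide a real increase. Widefield haze obscures dim puncta, and accumulated vesicles cluster into single objects. Use confocal or deconvolved stacks, apply one threshold throughout, and measure total punctate intensity or area per cell as well as number. Score at least 50 cells per condition blind, and compare the means of three or more independent experiments, since individual cells overlap widely even in a good assay.

The quickest way to separate these causes is one experiment with fed and starved cells (or 250 nM Torin 1), each with and without bafilomycin, processed both for staining and for an LC3 blot. If LC3-II rises on the blot but the images stay flat, the fault lies in staining or analysis. If neither changes, look at the inhibitor and the cultures. If both respond, the test stimulus may simply have little effect at that time point. Should staining remain noisy, rely on the blot or a stably expressed, low-level mCherry-GFP-LC3 reporter.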